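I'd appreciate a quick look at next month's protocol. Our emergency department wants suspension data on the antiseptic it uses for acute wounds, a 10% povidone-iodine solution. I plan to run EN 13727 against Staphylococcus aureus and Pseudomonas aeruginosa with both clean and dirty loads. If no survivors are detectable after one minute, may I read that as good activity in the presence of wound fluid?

Yes, for suspended bacteria with exudate diluted as it is in the test.

I would answer differently for a chlorine rinse below 0.08%. There, the clean load credits the product with several log10 more killing than equally diluted acute exudate allows, and the dirty load can err in the opposite direction despite having similar protein content. For those rinses I suspend the bacteria in peptone broth and add low albumin, ending with 2 g/L peptone and 0.3 g/L albumin.

Your product is 10% povidone-iodine, however. It kills both species completely within a minute under the standard loads and in tenfold diluted acute exudate alike, so there is no gap for broth to correct.

Prepare each organism in the normal diluent. Mix one volume with one volume of either 0.3% albumin or 3% albumin plus 3% erythrocytes, wait two minutes, and add eight volumes of antiseptic. Neutralize at one minute and plate, including your routine neutralization controls. Keep the protocol as written, and report blank plates as a reduction exceeding your measurable limit.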